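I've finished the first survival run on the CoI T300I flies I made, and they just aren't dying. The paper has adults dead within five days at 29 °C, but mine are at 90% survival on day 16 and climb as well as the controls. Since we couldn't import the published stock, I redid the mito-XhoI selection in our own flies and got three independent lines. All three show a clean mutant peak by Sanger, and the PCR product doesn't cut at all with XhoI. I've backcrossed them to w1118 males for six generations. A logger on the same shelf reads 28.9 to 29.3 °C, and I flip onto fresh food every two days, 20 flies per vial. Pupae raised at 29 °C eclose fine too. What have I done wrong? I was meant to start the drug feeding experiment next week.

Probably nothing but the choice of mothers. T300I kills at 29 °C when CoIII residue 109 is leucine, but most stocks carry proline, which suppresses it. Backcrossing to males can't change mtDNA. Your temperature and husbandry look fine.

Sequence CoIII in your lines and donor. Also translate all three CoI traces with the invertebrate mitochondrial code. Codon 300 must encode isoleucine, since XhoI selection recovers any change that destroys the site.

If you find proline, keep those lines as suppressed comparisons. Ask whether a lab in your country holds the original, or genotype your stocks, including drivers, and reselect from homoplasmic leucine females, introducing transgenes through males.

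If it is another allele, keep those lines as controls and sequence more independent escapers from leucine mothers. If it is T300I with leucine, sequence the whole mtDNA, backcross to males of the paper's nuclear strain, and measure complex IV activity after a few days at 29 °C.

Postpone the drug feeding until you have a phenotype to rescue.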